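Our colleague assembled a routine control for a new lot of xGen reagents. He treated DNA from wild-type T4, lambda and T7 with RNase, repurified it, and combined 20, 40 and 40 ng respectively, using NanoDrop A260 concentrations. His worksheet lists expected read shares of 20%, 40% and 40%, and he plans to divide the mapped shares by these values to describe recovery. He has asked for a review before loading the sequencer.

The masses in this pool came from absorbance readings of clean DNA, and that makes the worksheet's baseline appropriate.

T4 does call for care when a pool is balanced by Qubit. Its cytosines are hydroxymethylated and glucosylated, and the dye appears to register only about a third of the DNA present. The operator then adds too much, and single-stranded ligation recovers it well enough to return some two to three and a half times the planned share. Here, no dye reading determined any volume, so that hidden excess never entered the tube. Applying a threefold correction would raise the T4 expectation to about 43% and make a normal library look defective.

He should proceed as planned:

1. Keep each expected share as its input mass divided by the 100 ng total. Genome length matters only if he later wants shares of genome copies.
2. Sequence the library and map the reads to all three references.
3. Divide each genome's mapped reads by the total mapped to the three.
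4. Divide those fractions by 0.20, 0.40 and 0.40 respectively. Values near 1 indicate proportional recovery.
5. Compare the values with those from the same pool prepared with the previous reagent lot, preferably in replicate, before attributing any difference to the new one.

T4 may come in somewhat below 20%, because ligation may still carry a moderate penalty against heavily modified DNA. The evidence on its size is thin, and absorbance is itself an imperfect reference. If he needs to know, he can make a matching pool with a less modified T4 counterpart. He should not expect T4 to all but disappear, since loss on that scale goes with multiple displacement amplification, which his workflow does not include.

The worksheet can be approved as written.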